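Loose bacterial clumps stay put under the gentle flow of a biofilm chamber. They take up stain and are scored as attached, flattering a mutant that barely sticks. A stronger flush before imaging clears them away.

Likewise, a ground-up lymph node yields colonies from its capsule and attached vessels, exaggerating entry into the immune tissue. Stained sections show where the bacteria really lie. Both measurements absorb their surroundings.

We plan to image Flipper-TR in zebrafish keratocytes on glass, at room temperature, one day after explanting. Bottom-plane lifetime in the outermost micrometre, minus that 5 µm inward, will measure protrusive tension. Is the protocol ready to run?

Not yet, because a boundary measurement can include whatever adjoins the boundary. The counterpart of the clumps and capsule is probably unattached membrane rising through the slice. In mammalian lines on glass, this membrane reads about 0.25 ns above adhered membrane, and even still edges show a 1–2 µm rim. Suspect the same overestimate in keratocytes. Membrane can't be flushed off, so use a baseline.

1. Image about 3 µm higher, where cell height allows, and compare upper and bottom membrane.
2. Extend profiles to 10 µm where possible, since 5 µm can lie within the gradient.
3. Arrest actin in shape-matched cells and confirm that movement stops. A rim that persists is independent of protrusion.
4. Subtract that profile, and attribute a remaining long, roughly linear decline to protrusive tension.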